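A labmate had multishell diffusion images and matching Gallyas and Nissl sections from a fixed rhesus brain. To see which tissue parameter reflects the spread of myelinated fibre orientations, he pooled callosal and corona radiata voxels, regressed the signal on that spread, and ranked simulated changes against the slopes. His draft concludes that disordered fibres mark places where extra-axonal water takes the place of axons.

Refit with myelin dispersion, myelin density, cell density and cell-stain dispersion together, all centred, plus an intercept. Then rank the candidates against the adjusted dispersion slopes. Widely spread fibres usually come with less myelin, so his original slopes probably carry both effects. Spreading and axon loss weaken anisotropy alike, and differ chiefly by a small shift in spherical mean. Density can supply that shift and decisively select the wrong explanation. If orientation dispersion is responsible, the adjusted slopes should show falling anisotropy with practically no change in any shell's mean.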